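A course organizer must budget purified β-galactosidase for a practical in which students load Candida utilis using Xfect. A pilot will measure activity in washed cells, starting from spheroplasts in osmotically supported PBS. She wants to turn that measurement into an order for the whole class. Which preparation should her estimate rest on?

Washed cells retain enzyme internally and externally, so total activity is T = I + S. Xfect delivers through the wall, and T(intact) ≈ T(spheroplast). Digestion therefore buys little total signal, although it might raise I.

Changing the culture and buffer gives T(early-log, MES) ≈ 2.5 × T(standard PBS), because the cells acquire more protein. That is the change that makes her enzyme go further.

She should pilot intact cells, harvested below OD600 1, in salt-free 10 mM MES at pH 6.0, then multiply the dose giving a readable signal by the number of class reactions.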